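A biochemist would assume that a tagged peptide accepted by one ring-forming enzyme will suit another, given the right recognition sequence. But a FLAG tag that one enzyme tolerates can block the next, possibly because it is so highly charged.

A materials scientist might similarly trust a fixed pair of dyes to report how peptides mix in fibres. Swapping the dyes can alter the apparent mixing, probably by disturbing each peptide differently. Neither label can be presumed harmless across all the things being compared.

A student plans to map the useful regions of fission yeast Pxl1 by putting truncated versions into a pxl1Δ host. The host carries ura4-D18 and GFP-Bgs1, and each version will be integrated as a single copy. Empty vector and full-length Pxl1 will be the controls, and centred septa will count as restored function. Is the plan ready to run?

A single labelled protein is again being trusted across different contexts, in which its altered behaviour may matter unequally.

| Part | Peptide cases | Yeast plan |
|---|---|---|
| Addition | FLAG or dye | GFP |
| Carrier | Peptide | Septum synthase Bgs1 |
| Changing context | Enzyme or partner | Version of Pxl1 |
| Readout | Cyclisation or mixing | Septum position |

If the fusion helps weak strains, a defective truncation could pass as functional, and a useful region be called dispensable.

The host needs changing first. GFP-Bgs1 partly suppresses the ring sliding and septation defects of pxl1Δ, so even the empty-vector control will understate the need for Pxl1. Its effect on each truncation is unknown. Use a host with untagged Bgs1, stain with Calcofluor White, and count septa more than 10% of cell length off centre. Confirm that the controls separate well, at roughly 30% and near zero, before ranking the truncations.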